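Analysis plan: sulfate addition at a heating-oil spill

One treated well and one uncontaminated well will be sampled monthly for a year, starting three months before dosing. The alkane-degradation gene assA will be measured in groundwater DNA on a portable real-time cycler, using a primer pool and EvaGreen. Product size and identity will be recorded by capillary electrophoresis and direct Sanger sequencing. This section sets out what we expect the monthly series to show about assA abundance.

We expect a series of apparent copy numbers whose assA content will need to be established. A correctly sized peak and matching read, with clean blanks, will show that the gene is present. A rising curve will not by itself show how much assA has been gained.

In fuel-contaminated groundwater, pooled assA primers can yield a product of the right size and bulk sequence even though most clusters from its reamplification cannot be confirmed as target. Our instruments have the same blind spots. The dye responds to any double-stranded DNA, sizing cannot distinguish products of equal length, and direct sequencing hides individually rare molecules. Monthly repetition removes none of these.

We will therefore proceed as follows.

1. Completed reactions will be frozen. Product from a high-count month in the treated well, and from the uncontaminated well, will be cloned with no intervening PCR.
2. About 20 clones from each will be Sanger-sequenced and searched against a general database at both DNA and protein level. Assignments will follow the annotations as well as the scores.
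3. Target, clearly unrelated and unmatched clones will each be expressed as a fraction of that sample's sequenced clones. This is the deciding measurement.
4. Should amplicon reads already be available, read totals may substitute, with a note that reamplification can shift proportions. The fraction of clusters will not be used, since a few large clusters could make up most of the product.
5. The uncontaminated well will provide the baseline. It may carry real assA and will not serve as a specificity control.

A target majority with no extra peaks will make large off-target inflation unlikely, and the counts will be retained. Many unrelated sequences will indicate probable inflation. We will then confirm any read-based result by cloning, attempt a primer redesign, and reassess specificity and coverage. Until the product passes, the series will be reported as apparent copies, possibly inflated, and will not be described as conservative.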